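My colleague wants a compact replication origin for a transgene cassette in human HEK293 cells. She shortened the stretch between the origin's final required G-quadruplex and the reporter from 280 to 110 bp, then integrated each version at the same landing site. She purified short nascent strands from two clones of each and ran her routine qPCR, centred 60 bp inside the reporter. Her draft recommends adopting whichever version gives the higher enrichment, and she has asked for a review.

The preparations are usable, but this readout favours the compact version. Its amplicon is 170 bp from the motif, compared with 340 bp in the original. A qPCR product samples one point on a peak of nascent DNA, however long the individual strands are. Sampling that much closer could give about twice the signal with no improvement in firing.

I recommend the following work before she chooses.

First, she should map both versions with the 3′ end of the final required motif as the starting point, counting downstream along the G-rich strand to the centre of each product.

Second, and most importantly, she should read both at 340 bp. The position within the reporter equals the chosen distance minus the spacer length. Her present pair therefore suits the original, while the compact version needs a reporter-specific pair centred at 340 − 110 = 230 bp. Agreement within about 20 bp is the aim.

Third, she should quantify each product against dilutions of genomic DNA from the same line, which controls for differing primer efficiencies. She should divide by the value for a strong endogenous origin in that preparation, allowing for copy number, and include a background site some 5 kb off.

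Fourth, she should test all pairs in all four clones and graph the values by distance from the motif. Extra pairs centred 400 and 570 bp into the reporter would let her compare the versions at 510 and 680 bp as well. Curves that superimpose suggest equivalent origins, whereas a sustained gap supports a real difference.

Finally, she should inspect the shapes. If initiation has moved or spread, a low reading at one position need not mean a weak origin. Replication timing can help here, though it is an imperfect proxy.

She should not simply halve the compact version's value. Support for the twofold estimate is slight, and her own graph will be the better guide in human cells.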